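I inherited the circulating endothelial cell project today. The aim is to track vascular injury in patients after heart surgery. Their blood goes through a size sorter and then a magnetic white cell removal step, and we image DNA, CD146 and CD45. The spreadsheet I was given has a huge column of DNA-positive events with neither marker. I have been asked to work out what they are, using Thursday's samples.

The natural first move is ordering more lineage antibodies. But this enrichment also passes bare nuclei, which offer no surface antigens and could easily outnumber erythroblasts. I need to see them directly.

I'll add fluorescent concanavalin A for nuclear envelopes, plus CD16, glycophorin A and CD41. Intact cells also bind the lectin, so I'll set its cutoff against both cells and isolated nuclei. DNA events with lectin alone will count as bare nuclei. My expectation comes from scant tumor cell work, so I'll check brightfield for cytoplasm and run healthy blood alongside.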